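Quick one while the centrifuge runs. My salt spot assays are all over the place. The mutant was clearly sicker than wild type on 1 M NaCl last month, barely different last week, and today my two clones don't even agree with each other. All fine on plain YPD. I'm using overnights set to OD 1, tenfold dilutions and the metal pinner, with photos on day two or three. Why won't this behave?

Most likely your plates and scoring day are varying. At 1 M NaCl, small differences in drying change growth a lot, and a slow mutant can catch up between days two and three. Add salt before autoclaving, pour a measured 25 mL per plate, dry them equally and store them bagged. Photograph on days two, three and four, comparing only matching times.

Next is the inoculum. Overnights at the same OD can differ in growth phase, which affects stress tolerance, so dilute to OD 0.2 and regrow for about four hours before normalizing. Pinners also deliver unevenly as cells settle. Mix just before spotting and pipette 3 to 5 µL of fivefold dilutions, which resolve modest differences better.

If today's clones disagreed on the same plate, they may really differ, through a suppressor, a petite or a wrong genotype. Restreak both from the freezer, check the mutation by PCR and patch on glycerol.

To sort it out in one go, spot three colonies of each clone beside wild type on 0, 0.5, 0.75 and 1 M NaCl, in duplicate. Disagreement between duplicates points to plates or spotting, while a consistent split between clones is genetic and calls for a backcross or fresh transformants. If the effect is simply small, measure it with liquid growth curves.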